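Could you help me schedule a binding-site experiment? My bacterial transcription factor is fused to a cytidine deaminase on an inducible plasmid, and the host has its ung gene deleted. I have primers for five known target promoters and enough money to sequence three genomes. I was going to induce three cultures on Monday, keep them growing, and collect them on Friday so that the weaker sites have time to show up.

Let your five promoters choose the harvest day. Waiting until Friday could cost you those weak sites, because bulk editing can crest at around 24 hours and then drop, even with gentle passaging. The likely, unproven reason is that mutated cells grow more slowly.

Induce at an OD600 of about 1.0 and dilute fivefold into fresh inducer every 12 hours, saving a pellet each time. Read the five promoters by Sanger sequencing and plot the most edited base of each against time. Spend your genome budget on the three pellets from the highest point.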